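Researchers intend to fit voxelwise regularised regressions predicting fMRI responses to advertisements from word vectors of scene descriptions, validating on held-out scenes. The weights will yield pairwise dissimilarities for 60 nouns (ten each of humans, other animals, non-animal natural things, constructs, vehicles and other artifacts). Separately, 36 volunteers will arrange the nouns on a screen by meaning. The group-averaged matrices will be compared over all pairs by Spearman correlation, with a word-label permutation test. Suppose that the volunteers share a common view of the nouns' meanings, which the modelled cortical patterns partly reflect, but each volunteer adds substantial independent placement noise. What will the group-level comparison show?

The first quantity to consider is how much placement noise survives averaging. With 36 independent volunteers, its standard deviation falls sixfold and its variance 36-fold. As a rough illustration, if each person's noise variance were four times the shared signal variance, individual reliability would be 0.2, but group reliability would be 0.9. An underlying brain–behaviour correlation of 0.4 would then appear as about 0.38, compared with about 0.18 for one volunteer. Noise variance would need to be around a hundred times the signal to halve the group correlation, which is implausible for familiar nouns. A flat screen compresses some relationships, but should preserve the main groupings.

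The other issue is whether animacy alone could supply the agreement. The 60 nouns give 1,770 pairs, of which 800 cross between the 20 animate and 40 inanimate items, while only 270 fall within the six categories. A strong split in both matrices could therefore produce a sizeable correlation by itself. However, animacy is part of the shared meaning, so this would be real agreement. It would matter for a claim about fine semantic detail, which would require controlling for category membership or examining within-category pairs, but it does not change the expected overall result.

Permuting word labels properly preserves the dependence among pairs sharing a noun. The null correlations should have a spread of roughly a few hundredths, well below a moderate observed value.

The group comparison should therefore show a positive, significant Spearman correlation, clearly larger than the typical correlation for an individual volunteer's arrangement. It will remain well below one, mainly because the modelled patterns only partly reflect the shared meanings, with little further loss from placement noise. Its exact size cannot be fixed from the information given.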